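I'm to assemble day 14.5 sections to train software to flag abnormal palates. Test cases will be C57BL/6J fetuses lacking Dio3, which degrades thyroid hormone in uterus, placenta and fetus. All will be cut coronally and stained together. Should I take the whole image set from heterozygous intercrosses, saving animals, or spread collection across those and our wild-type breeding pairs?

With the first option, my standard of normality comes from inside the perturbed system. Whatever it shares with the test cases gets discounted. Bacterial capture assays suffer similarly: blank virus-like particles can stick nonspecifically more than the test particles do, probably via sugars, so true capture is written off as background.

Here, wild-type siblings could teach the software to overlook lagging palates. In Dio3 intercrosses they can themselves be delayed or malformed, perhaps through the pregnancy's hormone levels.

I'll take the second option, running wild-type × wild-type matings concurrently, matched for colony, age and parity. Their fetuses will define normal. Intercross wild types stay a separate group, and I'll compare blind palate scores both among siblings and between crosses before training anything.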